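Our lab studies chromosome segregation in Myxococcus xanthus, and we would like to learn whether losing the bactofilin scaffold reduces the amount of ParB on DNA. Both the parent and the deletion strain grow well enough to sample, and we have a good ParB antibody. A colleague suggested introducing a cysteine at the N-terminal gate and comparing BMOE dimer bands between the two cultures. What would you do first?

Most people would start with that gel, but bound ParB need not stay closed. In Bacillus subtilis, the cellular gate dimer is barely detectable despite strong chromosome association, and blocking hydrolysis produces closure largely without parS. Neither version measures loading. Your homolog may differ, which you could check by comparing its cross-linking with direct occupancy measurements.

Start with ChIP-qPCR on native ParB in both strains. Compare recovery relative to input at parS, its flanks and a distant locus. Use cells lacking parS as the baseline if they are viable, and otherwise include a mock precipitation.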